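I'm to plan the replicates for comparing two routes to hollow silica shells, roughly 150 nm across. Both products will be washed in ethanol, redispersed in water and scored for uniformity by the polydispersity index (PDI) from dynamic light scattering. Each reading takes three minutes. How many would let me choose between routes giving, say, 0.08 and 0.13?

I would be averaging an indirect score that counts some particles far more heavily than others. Repetition reduces the noise in such a score but preserves any bias. Uneven weighting is probably why PDI can put polymer vesicles in the wrong order across just this gap. My shells may behave likewise: a few fused pairs could penalise the tighter route, while faint little silica beads escape notice in the other. I could become very confident of the wrong choice.

So three readings per batch will do for screening, and I won't call anything narrow for falling below 0.1 or report √PDI as its width. I'll spend the effort on independent syntheses, checking each by transmission electron microscopy and fitting its small-angle X-ray scattering to a hollow-shell model with instrumental smearing. The quantity to replicate is the radius standard deviation divided by the mean.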